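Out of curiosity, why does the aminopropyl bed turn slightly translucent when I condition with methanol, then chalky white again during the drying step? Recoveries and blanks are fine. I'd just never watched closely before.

Nothing is wrong. You're watching the bed scatter less light when it's wet, for the same reason that frosted glass clears under water.

The silica particles are themselves essentially transparent, with a refractive index of about 1.45. In a dry bed they are surrounded by air, at 1.00, and that large mismatch scatters light at every particle surface, so the packing looks chalky white. Methanol, at about 1.33, fills the pores and gaps and is a much closer match, so light travels farther into the bed. Drying lets the air back in and the whiteness returns, with no harm to the aminopropyl phase. A solvent that matches silica more closely, such as dichloromethane, would make it look glassier still.

The effect makes a handy visual check. Even translucence during conditioning suggests that the bed has wetted uniformly, while persistent white patches can reveal trapped air. During drying, a cartridge that stays translucent longer than its neighbors is probably getting less airflow. The bed can look white before the last solvent has left the pores, though, so keep your usual drying time and carry on as you are.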